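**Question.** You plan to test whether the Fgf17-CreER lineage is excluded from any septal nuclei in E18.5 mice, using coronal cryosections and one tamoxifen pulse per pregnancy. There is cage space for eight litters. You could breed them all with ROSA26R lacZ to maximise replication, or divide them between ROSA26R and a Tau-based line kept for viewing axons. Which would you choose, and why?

**Model answer.** Exclusion is a negative claim, made here through an indirect signal. Replication reduces chance error, but a detector that overlooks certain cells may overlook them in every specimen. Staining needs both recombination in a progenitor and continued expression in its neurons. If either fails, eight litters could agree in wrongly excluding a nucleus.

I would divide the litters, because an unstained nucleus in ROSA26R may still contain descendants. Although this reporter labels most adult forebrain neurons with suitable drivers, it appears to miss some in Fgf17-CreER and Fgf8-CreER lineages, even before birth. The cause is unknown, the evidence qualitative, and other labs' experience mixed, so it needs testing in these animals.

First I would check that the driver carries no neomycin cassette and acts before septal neurons are born, comparing pulses a day apart. I would then cross it separately to ROSA26R and Tau-lox-STOP-lox-mGFP-IRES-nLacZ, which reports neurons but not progenitors. With tamoxifen treatment and section levels matched at E18.5, any septal nucleus containing labeled cell bodies only in the Tau cross should come off the excluded list.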